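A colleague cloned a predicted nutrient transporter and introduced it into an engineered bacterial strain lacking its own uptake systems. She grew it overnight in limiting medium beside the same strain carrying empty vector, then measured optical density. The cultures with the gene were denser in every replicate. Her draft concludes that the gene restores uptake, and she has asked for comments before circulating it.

The draft needs evidence that the empty vector is harmless. A vector can promote lysis by a prophage in the host, and inserting almost anything might disrupt the region responsible. An irrelevant gene would then appear to rescue growth in every replicate.

Repeat the experiment with two more cultures, the plasmid-free host and the host carrying an inactive version of the gene. Use both limiting and replete medium. Read OD600 about every six minutes and inspect a linear plot for stalls or dips below about 0.25, since overnight regrowth can conceal lysis. Around any stall, spot tenfold dilutions of culture supernatant on a phage-sensitive lawn and compare plaque counts among the cultures.

If only the empty-vector culture struggles, the rescue is probably an artefact. Adopt the inactive construct as the control once it grows like the plasmid-free host. This problem is documented for just one host and vector, so keep the empty vector if it passes.

Claim complementation only for an advantage over validated controls that is specific to limiting medium. Claiming transport requires uptake measurements.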